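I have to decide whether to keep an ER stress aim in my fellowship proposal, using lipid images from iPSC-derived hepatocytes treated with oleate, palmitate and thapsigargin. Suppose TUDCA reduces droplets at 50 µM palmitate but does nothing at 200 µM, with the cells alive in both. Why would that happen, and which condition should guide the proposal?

Heavy palmitate does erase TUDCA rescue in viable cells, and the reason is unknown. The combined stress might overwhelm the chaperone, or TUDCA might weakly inhibit fatty acid uptake until abundant palmitate overcomes it.

Let 0 and 50 µM palmitate guide you. Compare 500 µM TUDCA pretreatment with vehicle, using 25 µM oleate and 1 µM thapsigargin for 18 hours. Albumin-matched wells with only fatty acids will reveal thapsigargin's contribution. Keep the aim, and claim ER stress dependence once an unrelated chaperone or pathway knockdown also brings down lipid and stress markers.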